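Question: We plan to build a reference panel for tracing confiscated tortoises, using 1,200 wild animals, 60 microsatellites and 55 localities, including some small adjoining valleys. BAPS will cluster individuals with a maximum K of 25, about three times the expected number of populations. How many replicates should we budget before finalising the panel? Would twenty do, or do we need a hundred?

Best answer: Either budget repeats a single configuration, and consistency within a configuration can hide a strong dependence on it. Neuroscientists meet this when pairing artificial network layers with brain regions: the winning layer can survive a change of listeners, yet shift with a change of comparison metric.

Your unvaried choice is the 25. Besides capping the answer, it limits how finely the search first partitions the animals. With so many tortoises, even a hundred runs could all miss a slightly distinct valley, and its animals would later be traced to an overly broad source.

Budget for different starts, and let the scores tell you when to stop. Cluster localities ten times at K = 30 and keep the top log marginal likelihood. If individual clustering scores less with the same animals, loci and model, it has missed the optimum. Run replicates at 100, 300, 500 and 800, and also start from the locality partition if your implementation allows. Finalise the panel when the individual score is at least as high as the locality score and larger ceilings add nothing.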